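When does no signal mean nothing is there? In kidney chips, a toxic compound can kill cells without raising an injury marker in the outflow, possibly because it impedes the shedding that releases the marker.

In skin cells, the copper pump ATP7A stains visibly mainly when concentrated in one compartment, so normal amounts, dispersed, can be mistaken for none. Both readings rely on an intervening step.

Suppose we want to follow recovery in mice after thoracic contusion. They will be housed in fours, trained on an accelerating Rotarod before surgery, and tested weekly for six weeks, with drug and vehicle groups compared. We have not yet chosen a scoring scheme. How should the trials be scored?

This test has an intervening step too, and its failure would pass for absence of the thing sought.

| System | Sought | Also required |
|---|---|---|
| Chip | Injury | Shedding |
| Stain | Protein | Concentration |
| Rod | Motor ability | Trying |

Limited evidence suggests that a third to a half of trained, contused rats may refuse to grip. In mice this is only a suspicion, but refusals scored as zero would add scatter and mask benefit.

Film a pilot and count non-attempts, defined beforehand as not grasping, letting go without effort, or jumping. Record these separately from latency. Score failed attempts as 0 s, and leave blanks for refusals persisting through two retries. Prespecify averaging attempted trials, reporting refusals by group, and reanalysing with refusals as zeros.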